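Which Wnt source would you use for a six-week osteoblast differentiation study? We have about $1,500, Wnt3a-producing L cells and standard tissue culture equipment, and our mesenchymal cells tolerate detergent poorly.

I'd use conditioned medium from your L cells. It is detergent-free and cheap enough for six weeks of feeding, whereas recombinant Wnt3a could exhaust your budget and is often formulated with CHAPS.

1. Get parental L cells and make control medium in parallel, because L cells secrete other factors that affect differentiation. Spend the rest on one serum lot and your assays.
2. Split both lines 1:10 into medium with 10% FBS and no G418. Collect after four days, refeed, and collect again three days later. Keep the serum, since it keeps Wnt soluble.
3. Make the whole supply first. One 24-well plate at 0.5 mL per well, fed three times weekly at 25%, needs about 55 mL. Pool, filter through 0.22 µm PES and freeze aliquots at −80 °C, keeping thawed ones at 4 °C for up to a week.
4. Pilot 10%, 25% and 50%, measuring AXIN2 by qPCR at 24 hours and alkaline phosphatase at a week. Choose the lowest dose giving clear AXIN2 induction.
5. Feed every two to three days, adding osteogenic supplements for the full final volume. Typical amounts are 50 µg/mL ascorbate-2-phosphate, 5 to 10 mM β-glycerophosphate and, for human cells, 10 to 100 nM dexamethasone.

Include an arm that receives Wnt for only the first week or so. Continuous Wnt3a can suppress mineralization, particularly in human mesenchymal stromal cells, so timing may matter as much as dose. A few wells with DKK1 will help confirm that an effect is Wnt-dependent.

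If control medium itself disturbs differentiation, CHIR99021 at about 1 to 3 µM is a cheap fallback, although it bypasses the receptors and has other GSK3 effects. If you need a defined ligand, price detergent-free afamin-Wnt3a or a Wnt surrogate for a short pulse.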